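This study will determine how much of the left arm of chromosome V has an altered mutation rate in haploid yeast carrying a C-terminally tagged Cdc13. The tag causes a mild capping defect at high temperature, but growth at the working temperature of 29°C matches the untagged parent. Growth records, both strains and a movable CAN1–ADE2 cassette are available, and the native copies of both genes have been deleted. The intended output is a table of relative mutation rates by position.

Reporter placement will not be guided by growth, since rare surviving cells with very long, hypermutable single-stranded tracts can dominate mutation in a healthy culture. Cassettes will go at 32, 50, 72, 95 and 115 kb. Planning values are approximately sevenfold, fourfold and twofold at the first three sites, and no change past 90 kb. These reflect only one allele and arm and will be recalibrated here.

Strains will be maintained and selected at 23°C, with test growth at 29°C. Each will contribute twelve cultures, increased to twenty-four from 72 kb inward. At sites distal to the last essential gene, red resistant colonies on low adenine will be tallied separately as arm loss.

Rates will satisfy μ = f/ln(Nμ), where f is the frequency of white resistant colonies and N is final culture size. Tagged and untagged medians will be compared at each position with 95% confidence intervals. Ddc1 foci and REV3 dependence will serve as mechanistic checks. The innermost elevated site will be reported as detectable reach among survivors, without inferring average tract length.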